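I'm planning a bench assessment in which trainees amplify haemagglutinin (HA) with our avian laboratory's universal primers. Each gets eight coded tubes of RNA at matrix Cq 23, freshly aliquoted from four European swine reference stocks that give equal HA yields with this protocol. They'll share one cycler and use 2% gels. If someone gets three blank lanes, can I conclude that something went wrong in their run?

One primer pair facing several variants does raise the question of selective blindness, because a detector can miss relatives that lack its recognition site. An antibody to the tail of the tumour protein DLL3 can likewise miss cancers that respond to a DLL3 drug, possibly because the tail is altered. With European pig field swabs, universal HA primers can miss most positives, probably through mismatch, and blaming the operator would be unfair.

That requires a variant that the primers detect poorly, however, and your tubes contain none. All come from four stocks that amplify equally under this very protocol.

So yes, blanks would indicate a technical fault. Keep the universal pair, review the trainee's pipetting, RNA handling and gel loading, and have them repeat those three from fresh aliquots.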